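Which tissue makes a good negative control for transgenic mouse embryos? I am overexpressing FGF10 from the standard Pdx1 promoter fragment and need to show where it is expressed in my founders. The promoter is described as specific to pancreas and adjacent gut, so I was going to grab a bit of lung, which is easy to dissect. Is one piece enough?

Use nontransgenic littermates, and treat lung as a likely positive. Early lung expresses Pdx1 faintly and transiently, and FGF10 apparently preserves those progenitors, making expression last. Expect roughly half your founders to have malformed lungs, sometimes in just one lobe, so one piece can mislead you.

Collect before birth and test every lobe separately from every founder, using transgene-specific RT-PCR and in situ hybridization at several levels. Recurrence across founders implicates the construct. The mechanism is inferred, but you can check for retained PDX1 by co-staining with FGF10.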